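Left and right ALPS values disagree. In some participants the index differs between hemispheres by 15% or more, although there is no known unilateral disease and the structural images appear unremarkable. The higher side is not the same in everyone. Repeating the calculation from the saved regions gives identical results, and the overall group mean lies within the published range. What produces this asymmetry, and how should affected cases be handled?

The likeliest cause is ROI placement, since a shift of one voxel can mix in neighbouring fibres. Left-right crossing fibres can raise one side's Dxx even in pure blue or green voxels. Recalculating from saved regions only checks the arithmetic. Have someone redraw them blind at matching anatomical levels on colour FA, blacked out where the eigenvalue ratio λ2/λ3 exceeds about 1.8, and see whether the asymmetry shrinks. This empirical mask lowers high values partly by construction, so report both versions.

Next comes head tilt or rotation, which misaligns each side's fibres differently with the measurement axes. Register to a template with tensor reorientation and recalculate. If the difference survives both checks, a rescan separates noise, which varies, from real differences in fibre geometry, which persist. Comparing the four component diffusivities shows which region is responsible.

Apply any correction to everyone and use the bilateral mean as the primary outcome. Exclude only for predefined image quality or placement failures, and report a sensitivity analysis without the most asymmetric cases.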